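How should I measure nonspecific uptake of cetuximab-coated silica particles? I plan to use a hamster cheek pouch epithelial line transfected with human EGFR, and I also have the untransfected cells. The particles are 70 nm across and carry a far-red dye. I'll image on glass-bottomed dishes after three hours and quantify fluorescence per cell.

**Best answer:** Be careful about letting the untransfected cells define zero. Any established stock has unexamined properties that can pass for effects of your treatment. In W303 yeast, whether a mutation fully rescues a division defect can depend, for unknown reasons, on a truncated gene that the strain happens to carry.

Your unexamined property is hamster EGFR. If it captures particles, you'll overestimate nonspecific uptake. Cetuximab fails to bind mouse EGFR, yet a hamster kidney line stains with anti-human EGFR antibody and shows a little cetuximab-blockable delivery, probably through that receptor. Yours may or may not.

Image both lines with and without excess free cetuximab, present from an hour before the particles. Subtract vehicle fluorescence, and use blocked transfected cells as your background. Call the untransfected signal nonspecific only if blocking leaves it unchanged.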